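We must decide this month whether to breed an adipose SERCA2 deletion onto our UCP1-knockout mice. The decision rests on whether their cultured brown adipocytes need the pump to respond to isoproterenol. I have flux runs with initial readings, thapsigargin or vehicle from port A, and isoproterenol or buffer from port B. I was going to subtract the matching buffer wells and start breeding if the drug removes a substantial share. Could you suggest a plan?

Change the subtraction before you commit any animals. Thapsigargin alone can push respiration up in these cells while the isoproterenol peak stays where it was. Subtracting the thapsigargin-plus-buffer wells treats the two effects as additive, so that push would appear as inhibition and could launch an unnecessary cross.

First, plot the unsubtracted traces. Mark the initial rate B, the rate D just before port B fires, and the peak P. Compare D − B, P − D and P − B between groups.

Next, base your decision on 1 − (P − B)drug / (P − B)vehicle, using group means. If only P − D is reduced, these runs do not justify breeding. If P − B is reduced too, exclude toxicity before treating dependence as plausible.

I would expect a fraction near zero, although the evidence is limited and may not extend to beige fat. An unchanged peak can also hide compensation or a ceiling, so test headroom with FCCP in parallel wells, and try SERCA2 knockdown and 20 μM BAPTA-AM. Include combined ATGL and HSL inhibition as a positive control, which should remove most of the response.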